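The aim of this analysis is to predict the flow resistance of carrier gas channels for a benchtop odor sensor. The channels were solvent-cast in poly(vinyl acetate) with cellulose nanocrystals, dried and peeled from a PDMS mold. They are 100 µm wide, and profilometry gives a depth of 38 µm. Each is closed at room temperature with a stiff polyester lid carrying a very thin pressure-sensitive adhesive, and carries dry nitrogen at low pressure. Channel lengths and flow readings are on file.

Use the measured 38 µm depth and keep the fabrication as it is. Cast grooves in this composite flatten when they are soaked and thermally bonded, which is when pressing on the mold is needed. These are lidded cold and carry dry gas, so the walls remain stiff and the profile still applies.

Calculate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is nitrogen viscosity, L is length, Q is flow, w is width and h is depth. Keep the pressure drop small relative to absolute pressure, and run the usual leak check before comparing predictions with readings.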